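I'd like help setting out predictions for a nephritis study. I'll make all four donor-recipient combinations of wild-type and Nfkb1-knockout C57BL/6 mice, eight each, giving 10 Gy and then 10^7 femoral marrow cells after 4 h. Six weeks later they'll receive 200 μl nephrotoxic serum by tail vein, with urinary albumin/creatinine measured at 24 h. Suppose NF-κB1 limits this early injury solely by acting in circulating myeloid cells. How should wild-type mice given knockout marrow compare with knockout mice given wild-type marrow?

Wild-type mice given knockout marrow should have higher albumin/creatinine ratios than knockout mice given wild-type marrow. The former should resemble your knockout-to-knockout group, and the latter your wild-type-to-wild-type group.

Under your assumption, injury follows the genotype of the circulating myeloid cells, which come from the donor. Knockout marrow removes the restraint on inflammation even in a wild-type kidney, while wild-type marrow restores it in a knockout host.

Could enough host leukocytes survive to blur this and mimic a contribution from the kidney? They would have to make up a substantial share of the myeloid pool. However, 10 Gy is myeloablative in C57BL/6 mice, 10^7 cells is a generous graft, and blood neutrophils and monocytes turn over within days. By six weeks, roughly 90% or more should be donor-derived. Some host T cells and tissue macrophages will persist, but your hypothesis places the effect outside those populations, so they would not alter the prediction.

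Across the four groups, expect an effect of donor genotype with little or no effect of recipient genotype.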